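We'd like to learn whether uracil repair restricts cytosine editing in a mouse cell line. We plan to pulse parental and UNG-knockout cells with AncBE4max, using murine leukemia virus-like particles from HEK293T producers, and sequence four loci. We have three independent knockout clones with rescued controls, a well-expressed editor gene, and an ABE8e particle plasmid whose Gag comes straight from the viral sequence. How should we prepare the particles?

Clonal variation would ordinarily be my first question, but your independent clones and rescues cover it.

You want to explain an outcome by events in the recipient cell, while the amount of enzyme arriving there is unmeasured. That amount is easy to overestimate for a fusion protein, because the partner's coding sequence can govern production however well the enzyme expresses by itself.

Every editor molecule you deliver must first be translated behind Gag. ABE8e probably copes with a thin supply because it acts so quickly. If AncBE4max arrives in small amounts, editing could be low in both genotypes, leaving a repair effect hard to detect. Even a clear gain in the knockouts could persuade you that repair is the whole obstacle when delivery is another.

Native Gag codons can limit the packaging of this editor, so settle that before interpreting repair. Order the fusion's Gag optimized for human cells, which make the protein even though your recipients are mouse. Preserve its amino acids, the export and localization signals, the cleavage site and the tag, and keep your existing helper. Make native and recoded particles together, and measure editor and p30 by ELISA. Expect something like double the editor, with editing gains that vary by locus. Run dose curves in the parental line, then use one preparation of the better-loaded version, at a dose below saturation, for all the genotypes.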